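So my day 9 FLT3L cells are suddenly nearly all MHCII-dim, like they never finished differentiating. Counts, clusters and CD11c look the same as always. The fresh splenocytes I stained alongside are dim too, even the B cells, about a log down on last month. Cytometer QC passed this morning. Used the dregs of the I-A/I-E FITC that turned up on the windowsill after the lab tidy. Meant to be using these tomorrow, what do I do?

Your cells are almost certainly fine, and the antibody has been damaged on the windowsill. FITC bleaches in daylight, and a culture problem can't make fresh splenic B cells lose a log of MHCII. Keep tomorrow's experiment on.

To confirm today, restain a small sample of the culture alongside splenocytes, using a properly stored I-A/I-E antibody. Any fluorochrome that fits your panel will do, so borrow one if needed. Use previously unstained cells, because the bleached antibody can still occupy the epitope, and sample gently so you don't mature the rest.

- If both are bright again, bin the old vial and carry on.
- In the unlikely event that both stay dim, compare the detector voltage, compensation and antibody dilution with last month's, since passing QC doesn't validate your experiment settings.

If you can't get another vial in time, compare the DC to B cell MHCII ratio with last month's. A similar ratio, with your normal counts, clusters and CD11c, is enough to go ahead. If tomorrow involves sorting on MHCII or measuring it, though, you'll need a working antibody and a new compensation control made with it.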